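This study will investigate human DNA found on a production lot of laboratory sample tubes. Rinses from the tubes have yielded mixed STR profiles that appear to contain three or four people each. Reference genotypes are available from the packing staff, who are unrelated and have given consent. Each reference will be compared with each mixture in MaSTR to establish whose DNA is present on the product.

The primary outcome will be the Overall LR, named as such in all result tables. It is calculated by multiplying a worker's locus likelihood ratios within each of the N contributor positions and taking the mean of the N products. It thus addresses presence anywhere in the mixture, notwithstanding its "sub-sub-source" label. We will verify the definitions in the installed release.

No attribution will rest on the Simple ("sub-source") LR. That statistic does not require a consistent position, and modelling four people where there are three could make it favour inclusion of the entire packing staff. Overall LRs for absent workers are expected to remain under or around 1.

Because existing support for this expectation is sparse, we will first analyse mixtures of known composition at the correct count, one lower and one higher, recording both statistics. Under each model, no more than about 1/x of simulated non-contributors should reach an LR of x. Values persistently above 1 will be investigated.

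Each rinse will then be run in duplicate at three and four contributors, with duplicates expected to agree within about a factor of ten. Trace extracts will be reamplified where possible, and attributions that depend on the count will be flagged.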